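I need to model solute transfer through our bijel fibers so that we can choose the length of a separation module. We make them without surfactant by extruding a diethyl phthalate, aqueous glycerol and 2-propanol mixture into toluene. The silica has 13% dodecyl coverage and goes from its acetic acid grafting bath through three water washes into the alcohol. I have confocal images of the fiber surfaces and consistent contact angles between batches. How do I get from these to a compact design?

Fix the particle preparation before fitting a model. Those washes leave the dispersion at about pH 3, and the effect on charge survives the move into alcohol. Your fibers probably have domains around ten times larger than they could, which means roughly a tenth of the interface per volume. Steady contact angles cannot rule this out, as they respond only weakly to pH.

1. After the third wash, bring the aqueous dispersion to pH 7–8 with 0.1 M NaOH. At your coverage, start with 8. Added charge sounds bad for adsorption, yet it goes with finer structures here. The reason is unsettled, so do not assume more is better, and remember that silica dissolves above pH 10.
2. Sediment and redisperse twice in 2-propanol to reach 30–40 wt% solids. Extrude a near-critical precursor holding 16 wt% particles.
3. Image from the middle of each fiber outward. Surface views can miss coarse interiors and large water cavities.
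4. Take interfacial area and diffusion distances from those profiles to estimate module length. Measure flow resistance on the new fibers too, because narrower channels raise it.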